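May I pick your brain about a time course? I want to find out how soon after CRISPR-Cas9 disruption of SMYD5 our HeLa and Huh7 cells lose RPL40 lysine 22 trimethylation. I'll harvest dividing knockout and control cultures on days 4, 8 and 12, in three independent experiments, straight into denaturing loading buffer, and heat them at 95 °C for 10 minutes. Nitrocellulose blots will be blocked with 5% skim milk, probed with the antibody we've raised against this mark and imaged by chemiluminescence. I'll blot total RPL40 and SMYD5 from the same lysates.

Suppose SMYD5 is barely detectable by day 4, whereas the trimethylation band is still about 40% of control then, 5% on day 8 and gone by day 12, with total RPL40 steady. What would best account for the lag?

Most likely you're watching RPL40 that was methylated before the knockout being diluted as the cells divide. Losing SMYD5 stops new methylation, but it doesn't remove existing marks, and ribosomes last for days. New, unmethylated RPL40 replaces the old, which keeps the total steady.

Do the numbers fit? Going from 40% to 5% is three halvings in four days, or roughly 32 hours each, which is about right for these lines growing in culture. Another four days would leave under 1%, easily invisible. The 40% on day 4 also makes sense, since editing and decay of the existing enzyme would take up the first couple of days.

With a new antibody, I'd wonder whether it also sees unmethylated RPL40 or unrelated methyl-lysines. But either would leave a persistent band, and yours disappears while total RPL40 stays put, so that can't explain the lag.

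You needn't invoke a demethylase or a backup enzyme. Plot the signal against population doublings, and I'd expect it to roughly halve with each once SMYD5 is gone.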